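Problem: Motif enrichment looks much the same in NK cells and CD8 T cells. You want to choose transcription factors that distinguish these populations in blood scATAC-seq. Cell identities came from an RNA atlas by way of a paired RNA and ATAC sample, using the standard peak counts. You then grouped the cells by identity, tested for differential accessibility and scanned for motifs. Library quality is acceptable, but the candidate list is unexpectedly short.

Check the labels first, because misassigned cells dilute differences between groups. Redo the transfer with gene activity, counting fragments in each gene plus 2 kb upstream and normalizing identically in paired and query cells. Keep the paired sample as the bridge, with this matrix as its ATAC input. Peaks are mostly undetected per cell, and pooling appears to gain more than dropping distant enhancers loses. The benefit is not established for every tissue, so compare per-type errors on held-out labelled paired cells. Then regroup using the better labels and return to peaks for motif analysis.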